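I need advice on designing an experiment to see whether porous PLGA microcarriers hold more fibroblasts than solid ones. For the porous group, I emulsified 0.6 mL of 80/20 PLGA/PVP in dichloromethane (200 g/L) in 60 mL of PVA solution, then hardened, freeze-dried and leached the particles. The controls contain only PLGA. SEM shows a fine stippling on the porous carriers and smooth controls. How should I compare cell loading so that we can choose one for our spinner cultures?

Remake the porous carriers before you seed anything. Your oil-to-water ratio is 1%, so that stippling is probably submicron pores. Small pores offer only a modest gain in cell loading, and you could reject porous carriers without having tested a good one.

1. Increase the oil phase to 1.2 mL per 60 mL. Keeping dichloromethane under saturation, about 1–1.5%, undershoots the 2–2.5% range where your blend forms micron-scale pores. At 3% or more, they largely disappear.
2. Verify this with 0.9, 1.2, 1.5 and 1.8 mL, measuring several particles per batch by SEM. The range has thin support and may differ with your materials.
3. If 2% works, hold it there and raise the PVP share. Expect pores of several microns at 70/30 PLGA/PVP and ten or more at 40/60.
4. Confirm leaching by FTIR, and sieve all groups between 40 and 100 µm, checking that their diameters are similar.
5. Seed solid, small-pored and large-pored carriers with equal numbers of cells per particle. Count attached cells per particle at one time point across independent batches, and choose from those counts.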